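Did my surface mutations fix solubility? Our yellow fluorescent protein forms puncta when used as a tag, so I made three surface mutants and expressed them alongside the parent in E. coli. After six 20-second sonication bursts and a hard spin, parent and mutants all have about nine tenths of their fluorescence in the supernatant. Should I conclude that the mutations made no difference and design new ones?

The six sonication bursts are what catch my eye, particularly as your troublesome parent scores so well. Aggregates of folded protein can remain yellow, and sonication can shift them into the supernatant. A real improvement could be invisible in your numbers.

Before redesigning, repeat with mild detergent alone. Grow the four constructs, mEGFP and an empty vector identically, in replicate. Mix each gram of cells gently with 4 mL of B-PER, rock at room temperature for 15 minutes, and centrifuge at more than 20,000 × g for 10 minutes. Make the pellet up to the supernatant's volume with the same reagent. Subtract the empty-vector background, dilute into the linear range, and compare extraction efficiency: supernatant/(supernatant + pellet).

The support for this is practical experience, which varies among labs, so run sonicated halves alongside. If mEGFP comes out completely both ways while the parent comes out only with sonication, the parent probably aggregates.

Even a mutant that extracts well may not be monomeric. Follow up with size-exclusion chromatography and your actual fusion.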